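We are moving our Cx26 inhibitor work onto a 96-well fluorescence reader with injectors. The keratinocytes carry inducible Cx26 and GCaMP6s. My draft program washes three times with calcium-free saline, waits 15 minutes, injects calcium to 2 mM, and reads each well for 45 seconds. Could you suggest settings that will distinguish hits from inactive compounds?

Change the wash buffer first, and then lengthen the read. Most of the useful signal in these keratinocytes is a delayed wave peaking 2–3 minutes after injection. Calcium-free washing risks eliminating it, as even 20 µM can be too low, and a 45-second read would capture little beyond the early spike.

After about 24 hours of induction, wash confluent wells into a defined 60 µM Ca2+ and wait 15 minutes at room temperature. Read 20 seconds of baseline, inject to 2 mM, and follow for ten minutes, ideally once per second. Then inject about 0.4 µM ionomycin, which should give a clearly higher peak. Integrate the baseline-subtracted signal between injections and divide by the peak ionomycin rise.

Little is known about how the safe minimum varies, so devote one plate to starting levels of 20, 40, 60 and 100 µM. Include vehicle, uninduced and 100 µM flufenamic acid wells. Screen where the wave survives and controls separate best. Confirm hits by dye uptake, especially those dipping below baseline.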